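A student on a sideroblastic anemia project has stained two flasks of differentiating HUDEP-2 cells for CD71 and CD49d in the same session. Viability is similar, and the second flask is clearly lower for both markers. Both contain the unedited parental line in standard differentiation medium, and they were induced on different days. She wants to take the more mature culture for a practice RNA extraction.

A culture's fluorescence reflects the stages of its cells, together with anything that changes marker expression within a stage. During normal terminal differentiation, erythroblasts reduce both CD71 and CD49d. If nothing else acts on those proteins, lower staining therefore implies a later stage.

That inference can fail when heme synthesis is defective or cells become loaded with iron. Both markers may then drop even in a culture that is less mature, and the ranking has to come from morphology, checked by rescue. Here, however, both flasks hold unedited cells in standard medium. Neither has a heme defect or an extra iron burden, so the normal relationship between signal and stage applies.

She should gate live, single, glycophorin A-positive cells, apply identical CD71 and CD49d gates to both samples, and compare the fractions that have moved toward low expression. The second flask is the more mature one, and she can extract its RNA. This choice calls for no rescue experiment or additional staging control.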